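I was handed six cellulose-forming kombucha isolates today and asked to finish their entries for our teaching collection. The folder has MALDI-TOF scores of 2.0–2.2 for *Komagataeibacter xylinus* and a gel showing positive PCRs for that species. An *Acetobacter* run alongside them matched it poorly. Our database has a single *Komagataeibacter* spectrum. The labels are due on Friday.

What else could the software have called them? With one entry for the genus, a sister species would land on *K. xylinus* too, and shared proteins could carry it past 2.0. Shared primer sites could explain the bands. The *Acetobacter* is too distant to tell me whether a close relative would fail. Friday's labels will therefore read "*Komagataeibacter* sp.", with the presumptive name in the file.

I will compare nearly full-length 16S with type strains, though I expect little resolution in this genus. The decision needs *groEL*, *recA* and *gyrB*, aligned and concatenated for a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. I will name only isolates that fall inside a species cluster. Doubtful ones get average nucleotide identity in both directions against the type genome, with 95–96% as the dividing line.

The original calls could still be right. Evidence on these false matches is thin, and labs disagree. To check our system, I will order the nearest relative, add confirmed spectra, and see whether scores and clustering distinguish it.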